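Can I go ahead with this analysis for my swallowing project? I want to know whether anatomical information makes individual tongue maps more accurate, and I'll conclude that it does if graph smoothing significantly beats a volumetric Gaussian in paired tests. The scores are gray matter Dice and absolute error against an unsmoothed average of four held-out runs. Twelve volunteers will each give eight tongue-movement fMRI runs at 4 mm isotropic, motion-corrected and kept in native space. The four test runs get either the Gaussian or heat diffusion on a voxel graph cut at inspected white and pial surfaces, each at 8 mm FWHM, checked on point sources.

Holding out four runs keeps the reference's random noise independent of the test maps, and pairing within volunteers suits the comparison. Native space avoids template blurring, while inspecting the surfaces makes gross segmentation errors unlikely. Tongue movement can leave artifacts that repeat across runs, so agreement is an imperfect stand-in for accuracy, but my larger concern is what would produce a win.

Smoothing within cortical boundaries earns its advantage when voxels are small enough to distinguish gray matter from its surroundings and one bank of a sulcus from the other. Cortex is roughly 2 to 4 mm thick. At 4 mm, a single voxel can contain both motor and sensory banks of the central sulcus, just where your tongue activation lies. Accurate surfaces cannot unmix that signal. They will still cut edges, however, potentially leaving a sparse graph in which each voxel averages with far fewer neighbours than under the Gaussian.

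Your point-source check helps, but equal FWHM doesn't establish equal averaging. A kernel running along a thin strip can be 8 mm wide and include much less tissue than an 8 mm ball. Meanwhile, your reference is unsmoothed, and tongue movement usually gives a strong response, so four test runs may need little denoising. If 8 mm is too much, whichever method alters the data least will tend to win on both Dice and absolute error. The graph could then beat the Gaussian in all twelve people even if its cuts were in the wrong places. Anatomy might really help, but this test would not separate that from simply smoothing less.

So go ahead with the scanning, but change the comparison before attaching that conclusion to it. Run the Gaussian over a range of widths, including zero, and choose each volunteer's width from its performance in the other eleven. If the graph beats that baseline, you have evidence that anatomy improves agreement with held-out maps. If it beats only the 8 mm Gaussian, report that lighter smoothing does as well and that an anatomical benefit remains unshown at this resolution.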